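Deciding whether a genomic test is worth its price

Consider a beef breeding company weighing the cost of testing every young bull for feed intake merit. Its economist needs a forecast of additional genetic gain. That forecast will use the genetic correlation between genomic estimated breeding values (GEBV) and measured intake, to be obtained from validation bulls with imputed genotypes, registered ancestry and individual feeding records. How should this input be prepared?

In beef cattle with imputed genotypes and recorded pedigrees, a GEBV can have an estimated heritability of only about 0.4, against a theoretical 1. A forecast that treats it as fully heritable therefore rests on an unsafe assumption.

Fit GEBV and intake jointly by REML, estimating the GEBV residual variance along with the other components. Because the bulls have both records, estimate the residual covariance as well. Compute GEBV heritability as the additive fraction of its variance, and supply the economist with that figure, the genetic correlation and their standard errors.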